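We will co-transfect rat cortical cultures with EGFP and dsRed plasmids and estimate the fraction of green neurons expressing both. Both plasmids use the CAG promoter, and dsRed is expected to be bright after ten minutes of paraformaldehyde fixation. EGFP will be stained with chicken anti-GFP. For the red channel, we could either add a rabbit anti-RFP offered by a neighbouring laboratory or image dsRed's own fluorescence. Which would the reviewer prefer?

One option puts a recognition step between the protein and its signal. Such a step buys sensitivity, but it amplifies whatever it binds, and if that includes the other member of a pair, the pair will seem to occur together.

The borrowed antibody is that step, and EGFP is present in every neuron you intend to score. Any binding between them would push the estimate upward, so an inefficient co-transfection could pass for an excellent one. With bright dsRed, you gain little for taking that risk.

I prefer native fluorescence. Some rabbit anti-RFP antibodies bind EGFP as well, which makes EGFP-only neurons double-positive although dsRed-only neurons remain red-only. Whether this one does is unknown, so even almost total overlap would be inconclusive. Leave it out, set thresholds on single-plasmid coverslips, and state that very dim dsRed cells may be missed. If you later need the antibody for those cells, first show that it leaves EGFP-only neurons negative. To compare it with native dsRed in the same cells, use a far-red secondary, because a red one would overlap dsRed's own emission.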